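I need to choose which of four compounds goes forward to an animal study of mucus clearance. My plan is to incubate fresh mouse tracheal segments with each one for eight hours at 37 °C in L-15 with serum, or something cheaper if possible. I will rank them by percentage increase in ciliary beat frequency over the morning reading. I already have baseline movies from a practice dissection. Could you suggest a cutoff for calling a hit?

A ranking against the morning reading could make four inactive compounds look like hits. Untreated trachea speeds up over hours in glucose-containing baths, including L-15 with serum, and the rise can reach roughly a third.

Include vehicle segments from every mouse, film them alongside the treated ones, and score each compound as 100 × (treated frequency / same-hour vehicle frequency − 1). Set your cutoff above the variation between duplicate vehicle segments.

For a cheaper bath, use 8.77 g NaCl, 0.309 g KCl and 1.80 g anhydrous D-glucose per liter, from dissection onward, at 37–37.5 °C without CO₂. Keep the glucose, or the baseline will fall instead. Add calcium or buffer only if your compounds' effects depend on extracellular calcium or steady pH.

This recipe has little validation beyond frequency, so first run it for eight hours beside L-15 with 10% fetal bovine serum, checking pH, viability and flow. Advance a compound only if beating cells remain plentiful and 1 µm beads move directionally, because fast cilia alone do not establish clearance.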